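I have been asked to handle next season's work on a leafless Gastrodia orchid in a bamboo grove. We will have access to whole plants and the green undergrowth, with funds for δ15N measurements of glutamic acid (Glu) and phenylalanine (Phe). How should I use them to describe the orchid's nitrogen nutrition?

A rushed answer would call this orchid a producer. Fungus-fed plants typically carry about 10‰ extra in both amino acids, which the Glu-minus-Phe term in trophic position removes.

I therefore need several autotrophs beside each orchid, in repeated 2 × 2 m plots. I'll cut fungus-free stalks, since colonised roots may hide the Phe enrichment. Then I'll subtract the plot's autotroph mean from the orchid's δ15N, first for Glu and then for Phe. Two excesses well beyond reference variation would fit fungal nitrogen, without proving that it arrives as amino acids. I'll build the report around those two numbers.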